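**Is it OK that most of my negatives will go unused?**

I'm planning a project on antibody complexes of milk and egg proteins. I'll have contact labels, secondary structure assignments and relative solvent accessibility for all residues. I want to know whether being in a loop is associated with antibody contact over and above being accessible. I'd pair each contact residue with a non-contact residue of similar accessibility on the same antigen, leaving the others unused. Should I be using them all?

**Best answer**

Your pairing is appropriate. There is a neighbouring task where throwing residues away does cost you: ranking a whole antigen by spatial sums of amino acid propensities. Excluding the buried ones from that table reduces AUC over all residues, increasingly so as the cutoff rises, and adding exposure separately doesn't entirely make up for it.

You are asking about loops "over and above being accessible", though, and that calls for holding exposure fixed. Protein interiors are rich in helices and strands. Pool them into your controls and loops could look enriched at contacts even if antibodies were indifferent to secondary structure.

Choose the pairs without looking at the loop assignments, and confirm that the two groups have similar accessibility distributions. Report any contacts you can't match. Then subtract the fraction of controls in loops from the fraction of contacts in loops. Bootstrap by antigen family for an interval, as neighbouring residues and homologous proteins aren't independent observations.

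Go ahead with the pairs, and leave the unmatched negatives out.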